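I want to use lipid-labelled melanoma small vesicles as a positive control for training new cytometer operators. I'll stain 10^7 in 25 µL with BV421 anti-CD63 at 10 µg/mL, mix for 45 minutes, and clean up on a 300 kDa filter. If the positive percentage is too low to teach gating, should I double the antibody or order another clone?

Both fixes blame the probe and leave the reaction's size and particle load untouched. Those can restrict labelling even when probe is apparently abundant, so a failed dose increase says little about the probe's quality.

You could therefore abandon a usable antibody. With your input, CD63 positivity can be roughly four times lower in 25 µL than in 100 µL, and going to 20 µg/mL may not recover it. The reason is unknown. A successful CD81 or CD9 stain wouldn't reassure me, because those tolerate the small volume.

Try 10^7 vesicles in 100 µL at 10 µg/mL next. Alongside it, stain 2.5 × 10^6 in 25 µL at the same concentration, with matched isotypes for both. If their percentages agree, use the smaller reaction, which needs 250 ng instead of 1,000 ng. Check volume and input afresh for any other marker that you add to the course.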